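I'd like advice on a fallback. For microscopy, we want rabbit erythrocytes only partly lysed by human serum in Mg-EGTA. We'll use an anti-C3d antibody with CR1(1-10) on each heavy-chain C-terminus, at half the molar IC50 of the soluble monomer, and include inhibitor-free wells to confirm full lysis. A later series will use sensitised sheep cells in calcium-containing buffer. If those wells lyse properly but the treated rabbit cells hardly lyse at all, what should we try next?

Most people would blame tired serum, but full lysis without inhibitor would clear it. Look instead at how the dose was obtained, by dividing a single unit's effective concentration by the number of units in the molecule. That arithmetic assumes that linking them changes nothing. On a surface dense with binding sites, however, an attached unit can keep its companion within reach of another site, and much less material may do the job.

Rabbit cells in Mg-EGTA activate the alternative pathway and collect clusters of C3b, which CR1 binds. Your intended halfway dose is likely to be three to six times the fusion's real IC50, so near-complete protection would be unsurprising. Replacing the cells or serum would waste both.

Two CR1(1-10) units in this format give roughly 6 to 12 times the monomer's molar potency in the alternative pathway, probably because they engage neighbouring C3b molecules together. Next, run twofold dilutions of the fusion centred near one-eighth of the monomer's IC50, keeping the serum dilution unchanged and extending far enough to see both full lysis and full protection. Pick the imaging dose from that curve. Don't carry the correction over to the sheep cells, because classical-pathway assays show no comparable synergy. For them, centre a separate titration on half the monomer's IC50 measured in that assay.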